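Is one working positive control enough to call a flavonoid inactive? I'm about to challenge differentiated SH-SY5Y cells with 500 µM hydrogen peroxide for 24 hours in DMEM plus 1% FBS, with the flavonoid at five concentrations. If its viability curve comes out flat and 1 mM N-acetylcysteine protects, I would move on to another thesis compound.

The detail that matters is your low-serum DMEM. Carnosic acid shows no protection of differentiated SH-SY5Y there, but clearly protects in Neurobasal/B27, where identical peroxide causes around double the viability loss. The reason remains open. N-acetylcysteine passes in both, so it can't vouch for your negative.

Test the flavonoid in the two media side by side, varying peroxide around 500 µM. Measure viability plus LDH leakage, choose doses giving equal damage without flavonoid, and compare the percentage of that damage it prevents. Stick with your compound if either medium shows rescue.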